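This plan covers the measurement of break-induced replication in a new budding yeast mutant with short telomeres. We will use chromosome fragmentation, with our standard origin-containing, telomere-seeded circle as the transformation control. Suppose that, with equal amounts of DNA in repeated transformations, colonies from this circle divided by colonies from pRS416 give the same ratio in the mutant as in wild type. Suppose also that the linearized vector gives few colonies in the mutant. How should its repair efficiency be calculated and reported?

The standard circle will remain the denominator for both strains.

A seed-bearing control becomes a problem when the genotype puts that plasmid at a disadvantage. This happens in S288C pif1-m2 cells, where such a circle can give no transformants although it needs no repair. Comparisons involving that allele call for seed-free pRS416 in every strain. In another mutant, the warning sign would be a ratio of seed-bearing to seed-free colonies far below that of wild type.

Here the ratio repeatedly matches. The standard circle is at no disadvantage in this mutant, and the scarcity of colonies from the linearized vector gives no reason to replace it. The analysis will proceed in the ordinary way.

1. Competent cells will be made from independent cultures of mutant and wild type, handled side by side.
2. Each preparation will be split and transformed with 100 ng of linearized vector or 100 ng of the standard circle.
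3. Ura+ colonies will be counted, and totals will be adjusted for dilution and plated volume.
4. Repair efficiency will be calculated for each preparation as vector transformants divided by standard-circle transformants.
5. Mutant efficiency will be expressed relative to wild type, with the variation among independent cultures. Raw counts will be shown as well, because small counts make a ratio less precise.
6. Earlier wild-type values obtained with the same circle and protocol will remain eligible for comparison.

The pRS416 counts will be reported separately as the check on the control. They will not supply the denominator for any efficiency, since values based on different circles cannot be pooled or directly compared.

If the mutant's normalized efficiency is consistently below that of wild type, we will report a defect in break-induced replication as measured by this assay, with the standard circle as the stated control.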